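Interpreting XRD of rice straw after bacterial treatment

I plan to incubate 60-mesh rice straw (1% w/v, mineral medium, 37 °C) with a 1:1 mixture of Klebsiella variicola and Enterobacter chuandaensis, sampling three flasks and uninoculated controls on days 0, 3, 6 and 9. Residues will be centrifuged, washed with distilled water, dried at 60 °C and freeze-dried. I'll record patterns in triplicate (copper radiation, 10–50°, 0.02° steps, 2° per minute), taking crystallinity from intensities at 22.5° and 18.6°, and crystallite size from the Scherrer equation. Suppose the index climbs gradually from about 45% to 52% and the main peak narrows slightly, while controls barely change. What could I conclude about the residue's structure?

My first question is whether anything besides the straw's structure could move these two intensities. An instrumental spike near 22.6° would inflate the index and make the peak look narrower. But cellulose's reflection is a few degrees wide, so a spike would stand out, and it would have to recur across scans and flasks, grow with incubation time and spare the controls. I can dismiss that.

Next I wonder what else ends up in the pellet. Centrifugation collects bacteria, which water won't fully remove, but their diffuse scattering should lower the index, if anything. Washing removes soluble medium salts, and insoluble phosphates would show their own sharp lines. Rice straw also contains silica, which becomes concentrated as organic matter disappears and gives a hump near 22°. However, that hump is broad enough to raise the 18.6° reading substantially too, so modest enrichment is unlikely to add seven points or sharpen the peak.

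Then there is the handling. Soaking and washing extract amorphous solubles, and drying at 60 °C can pull cellulose fibrils together, which freeze-drying afterwards won't undo. The controls undergo all of this and barely change. Degraded straw might aggregate a little more on drying, which could contribute to the slight narrowing, but I wouldn't expect it to generate the whole progressive rise.

So I would conclude that bacterial treatment leaves a residue relatively richer in crystalline cellulose, most likely through preferential removal of amorphous material such as hemicellulose, disordered cellulose and possibly some lignin. I would report 45% to 52% as a relative peak-height index, and the narrowing as a slight increase in apparent crystallite width, consistent with loss of less ordered material. Neither means that new crystalline cellulose formed, and I would need mass loss and composition data to say which components were removed.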